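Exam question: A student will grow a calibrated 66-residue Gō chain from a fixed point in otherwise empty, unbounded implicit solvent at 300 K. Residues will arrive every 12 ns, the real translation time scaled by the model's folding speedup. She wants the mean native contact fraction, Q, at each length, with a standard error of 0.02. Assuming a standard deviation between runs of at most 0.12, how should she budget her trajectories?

Model answer: Replication reduces scatter but cannot remove bias, so consider first the steady delivery of material to one spot. Where departure is restricted, rapid delivery can cause congestion. Inside a ribosome tunnel, this is probably why fast elongation can give spuriously high Q.

Such congestion needs walls that make the older chain travel down a passage to leave room. This chain grows in open solvent and can spread in any direction, so no runs need be reserved for testing tunnel transport. The scaled interval already preserves the balance between growth and folding.

She needs (0.12/0.02)² = 36 independent trajectories, each about 0.8 µs long, or roughly 29 µs altogether. She should run them all at 12 ns and average Q at each length.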